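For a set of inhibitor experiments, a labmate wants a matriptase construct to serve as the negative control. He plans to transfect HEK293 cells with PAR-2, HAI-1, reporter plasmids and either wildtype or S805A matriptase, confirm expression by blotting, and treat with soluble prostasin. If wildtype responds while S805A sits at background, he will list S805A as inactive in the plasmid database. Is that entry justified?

Yes, it is. The time to distrust a flat response to soluble prostasin is when the mutation blocks activation cleavage but leaves the catalytic residues in place. R614Q is the known example. It looks dead under that treatment in HEK293 reporter cells, although it signals once active, membrane-anchored prostasin and HAI-1 are produced in the same cells. Calling that construct inactive would be an error, however well the wildtype control performed.

His construct has a different kind of defect. S805A replaces the catalytic serine itself, so the protein lacks the residue it needs to cut a substrate. It stays near background with coexpressed prostasin too, and changing the way prostasin is supplied would uncover nothing.

The controls he proposes cover the ordinary concerns, with the blot showing that the mutant is made and the wildtype wells showing that the stimulus and reporter work. Given the expected readings, he should record S805A as catalytically inactive and use it as his negative control.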